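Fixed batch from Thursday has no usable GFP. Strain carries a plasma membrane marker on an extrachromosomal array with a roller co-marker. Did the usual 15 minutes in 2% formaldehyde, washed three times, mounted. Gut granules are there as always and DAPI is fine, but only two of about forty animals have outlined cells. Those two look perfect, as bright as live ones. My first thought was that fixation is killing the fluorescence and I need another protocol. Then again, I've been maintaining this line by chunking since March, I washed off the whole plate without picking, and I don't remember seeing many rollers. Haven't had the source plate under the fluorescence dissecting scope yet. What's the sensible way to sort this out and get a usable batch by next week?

Your line has almost certainly lost the array from most of the population. The two bright animals show that GFP survives your fixation, which would tend to dim everyone if it were at fault. Arrays pass to only some progeny, and chunking lets the non-carriers take over. Gut granules are autofluorescent, so they appear either way.

1. Put the source plate under the fluorescence dissecting scope today. If only a few animals are green and those roll, you have your answer. Two in forty suggests there are plenty left to rescue.
2. Pick 10 to 20 green rollers, ideally L4s or young adults, onto fresh plates at two or three per plate. Choose on fluorescence as well as rolling, since expression can be mosaic. If the plate is starved, chunk it and pick a day or two later.
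3. Grow them at 20°C, which gives adult progeny in four to five days. Keep the plates with the best transmission, but expect some non-rollers on all of them.
4. Pick 50 to 100 green rollers and fix them exactly as before, using low-binding tubes and about 0.01% Tween-20 in the washes to limit losses. Mount a few live siblings for comparison.

If you find no carriers, check older plates, then thaw a frozen stock or request the strain straight away, because recovery will use up several days. If you find many rollers but few are green, suspect silencing or a rearranged array, and restart from the brightest animals or the freezer. I'd only revisit fixation if animals picked as green come out dark, in which case try fresh methanol-free formaldehyde at pH 7.4.

From now on, maintain the line by picking five to ten green rollers each generation, and freeze an enriched population. Rollers twist along their length, so mount extras if you need a particular orientation.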